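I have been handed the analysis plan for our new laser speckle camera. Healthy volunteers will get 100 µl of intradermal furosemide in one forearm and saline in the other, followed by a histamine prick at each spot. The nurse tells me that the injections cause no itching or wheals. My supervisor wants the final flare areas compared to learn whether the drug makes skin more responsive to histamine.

Injected skin can flare without itching or whealing. On laser Doppler, this much saline gives about 3 cm², and 1 mg furosemide roughly doubles that, so a larger final area could simply be the pretreatment's doing. I will therefore also image both injections without histamine, at matching times, and calculate (drug with histamine − saline with histamine) − (drug alone − saline alone) for each person. Overlapping areas may not add, so that estimate needs caution. Findings differ between laboratories, and I must check the sizes on our camera.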